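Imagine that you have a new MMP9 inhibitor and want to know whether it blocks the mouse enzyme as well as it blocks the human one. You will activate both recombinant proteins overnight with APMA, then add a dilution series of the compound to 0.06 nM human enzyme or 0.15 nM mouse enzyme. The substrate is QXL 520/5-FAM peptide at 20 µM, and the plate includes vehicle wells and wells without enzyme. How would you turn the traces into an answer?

Now, there is one occasion when carrying an MMP9 assay from human to mouse should make you stop. It comes when the substrate is human DQ-collagen IV. At around 1 nM, the human enzyme digests that well, but you should expect nothing usable from the mouse enzyme, even a preparation that is active on other substrates.

So look at what is in our wells. It is the fluorogenic peptide, which both enzymes cleave, and both doses are workable starting points for it. We can carry on just as planned.

Follow the fluorescence at 37°C, exciting at 494 nm and collecting at 521 nm, and take the slope of the straight part of each trace. Subtract the no-enzyme slope from all the others. Divide each corrected inhibitor slope by the corrected vehicle slope for that same enzyme, take the result away from one, and multiply by 100. That gives you percent inhibition. Plot it against compound concentration, fit one curve for each species, and compare the concentrations that give half inhibition.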